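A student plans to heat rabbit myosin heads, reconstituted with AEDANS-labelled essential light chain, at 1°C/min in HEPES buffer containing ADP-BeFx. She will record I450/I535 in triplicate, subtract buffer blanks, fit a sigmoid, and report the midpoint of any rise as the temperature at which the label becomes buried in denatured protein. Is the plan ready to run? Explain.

Model answer: The plan assigns a structural meaning to a signal from one member of a noncovalent complex. Such members can separate on heating, and each then provides its own surroundings for a probe. Separation can therefore shift emission either way.

Here the labelled light chain can peak near 491 nm on the heavy chain and 486 nm off it. Release alone would then raise the ratio, and the student would report burial for what is most likely dissociation as the regulatory domain melts. Replicates and blanks cannot distinguish the two.

She should first record unheated spectra of the free and bound chain, since the direction needs confirming for her labelling site. She should then heat the free chain alone at 1°C/min. If it starts bluer than the complex and shows no step of its own, release is the probable reading. If the starting spectra match, release alone cannot account for the rise.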